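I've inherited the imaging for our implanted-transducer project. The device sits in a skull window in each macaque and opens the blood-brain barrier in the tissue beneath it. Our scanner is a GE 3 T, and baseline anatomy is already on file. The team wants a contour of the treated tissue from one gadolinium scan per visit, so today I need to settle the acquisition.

After injection, gadolinium sits in both tissue and blood, but only the blood is flowing. I can exploit that with T1-weighted 3D variable-flip-angle turbo spin echo, whose echo train suppresses moving signal. That means T1 CUBE, GE's counterpart to T1-SPACE. I'll aim for TR 700 ms and TE about 6.4 ms, then contour the enhancing tissue.

An MPRAGE-style scan could bury subtle leakage, and plain spoiled gradient echo, although flatter, would tempt me to count vessels. Reports elsewhere are inconsistent, so I'll pilot CUBE alongside gradient echo and confirm that large vessels really go dark.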